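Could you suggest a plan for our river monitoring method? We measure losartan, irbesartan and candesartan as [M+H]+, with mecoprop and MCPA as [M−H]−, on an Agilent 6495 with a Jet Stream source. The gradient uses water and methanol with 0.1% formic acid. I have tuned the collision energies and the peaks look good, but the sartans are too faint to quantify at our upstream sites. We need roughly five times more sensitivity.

Your peak areas arise from ions formed in the spray, so they depend on the additive. Formic acid seems natural for protonation, yet most sartans can respond about ten times more strongly with 1 mM ammonium fluoride on this source. Your herbicides should shift by only 20–40%, so let the sartans decide.

Inject replicates of a 5 ng/mL standard with each additive, flushing between them and widening the acquisition windows. Divide each compound's mean fluoride area by its mean formic acid area. The tenfold estimate rests on limited evidence, so confirm it and check that signal-to-noise improves too.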